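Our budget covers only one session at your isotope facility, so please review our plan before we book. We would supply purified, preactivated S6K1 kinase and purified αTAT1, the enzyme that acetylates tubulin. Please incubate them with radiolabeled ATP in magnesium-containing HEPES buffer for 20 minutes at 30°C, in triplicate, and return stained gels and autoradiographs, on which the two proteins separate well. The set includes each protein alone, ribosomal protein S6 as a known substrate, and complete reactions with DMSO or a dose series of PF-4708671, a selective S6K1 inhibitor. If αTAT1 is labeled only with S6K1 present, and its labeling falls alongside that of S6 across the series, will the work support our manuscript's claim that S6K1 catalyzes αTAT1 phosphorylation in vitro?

The main alternative to S6K1 doing the labeling is another kinase traveling with one of the proteins. A contaminant in the αTAT1 preparation should label it in the lane without S6K1, so a blank there argues against both that and self-labeling. A contaminant in the S6K1 preparation deserves more thought, since preactivation can leave behind an upstream kinase such as PDK1. However, its activity toward αTAT1 should persist as PF-4708671 shuts down S6 labeling. Because S6K1 is already active, the inhibitor is testing its catalysis directly. A contaminant would have to be present and share its sensitivity across the series, which is a remote possibility with purified proteins and a selective compound.

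Next we should consider whether the radioactive band really is αTAT1. S6K1 can phosphorylate itself, and that signal would also fall with inhibitor. But the proteins separate well, the kinase-only lane locates its labeled bands, and the stained gel lets us align the signal with αTAT1. Noncovalently bound ATP will not stay attached through a denaturing gel, and acetyl transfer offers no route for incorporating labeled phosphate.

Could the decline reflect something other than inhibition? The DMSO reactions account for solvent, while staining would reveal loss or degradation of substrate. Triplicates and a graded response make uneven pipetting an unlikely explanation. If S6 approaches complete phosphorylation within 20 minutes, its curve could shift relative to that of αTAT1, but this could not create inhibitor-sensitive labeling of a protein that was never a substrate. The claim also requires no particular rate, site or occupancy, and makes no assertion about cells.

We can be confident that the stated result would support the claim that S6K1 catalyzes αTAT1 phosphorylation in vitro. Dependence on the added kinase, a clearly resolved product and inhibition alongside a known substrate cover the realistic alternatives, so the session can be booked with the design as it stands.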